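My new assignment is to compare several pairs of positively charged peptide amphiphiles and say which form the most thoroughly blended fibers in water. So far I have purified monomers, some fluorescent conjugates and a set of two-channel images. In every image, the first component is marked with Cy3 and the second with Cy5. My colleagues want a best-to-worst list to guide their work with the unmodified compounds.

The tempting move is to sort by average cross-correlation and trust the common labeling scheme to be fair. But which monomer wears which dye can affect both the average and the distribution, even with a few percent of label well away from the β-sheet region. The mechanism is unsettled, and I cannot predict the direction, so I have to test my own compounds.

I will make the missing conjugates, image each pair both ways and keep separate histograms. A changed order, or a shift comparable to the differences between pairs, rules out ranking by microscopy.

For the list itself, I need unmodified material. At fixed total concentration, I will measure plateau circular dichroism across compositions and calculate θmix − [xθA + (1 − x)θB], with x the fraction of A and θA and θB the pure signals. Deviations exceeding replicate error point toward mixing. I will also track each monomer's exchange in D2O by mass spectrometry, looking for kinetics that converge relative to the pure fibers. Agreement earns a qualitative ranking, though no block lengths.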